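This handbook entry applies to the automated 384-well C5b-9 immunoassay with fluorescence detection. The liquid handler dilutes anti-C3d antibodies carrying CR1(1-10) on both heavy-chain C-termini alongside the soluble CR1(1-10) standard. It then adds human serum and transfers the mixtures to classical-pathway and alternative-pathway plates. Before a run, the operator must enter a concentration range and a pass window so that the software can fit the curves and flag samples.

Operators commonly enter one window centered on twofold because the antibody has two inhibitory units. That setting flags good samples and can pass clipped ones, because alternative-pathway potency is much more than additive.

1. Create a template for each pathway. Expect about 6- to 12-fold potency in the alternative assay, probably from bivalent binding to clustered C3b, and about twofold in the classical assay, which lacks that synergy.
2. Extend the fusion's alternative-pathway dilutions downward, because its lower IC50 can put a plateau outside the usual range.
3. Program R = IC50(monomer) / IC50(fusion) in moles of intact protein. Match plate and serum dilution, since both affect IC50.
4. Enter windows of 4 to 15 for alternative plates and 1 to 3 for classical plates. These are provisional judgments, so replace them with mean log R plus or minus three standard deviations from independent runs of verified lots.
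5. Send samples with an alternative R of 1 to 3 for clipping analysis, because a classical pass cannot exclude lost bivalency.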